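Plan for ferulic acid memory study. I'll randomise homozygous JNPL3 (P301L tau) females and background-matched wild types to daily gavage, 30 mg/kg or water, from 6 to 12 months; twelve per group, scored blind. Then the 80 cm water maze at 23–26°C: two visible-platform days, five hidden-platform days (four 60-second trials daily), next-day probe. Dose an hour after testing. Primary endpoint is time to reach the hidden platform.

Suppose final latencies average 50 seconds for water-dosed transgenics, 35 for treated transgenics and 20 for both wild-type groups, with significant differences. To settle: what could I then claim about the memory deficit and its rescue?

Latency is distance divided by speed, so I need to know how these mice will swim at 12 months. JNPL3 mice develop spinal tau pathology, motor neuron loss and progressive hindlimb weakness, earliest in homozygous females, often from around five to seven months. By testing, I should expect substantial impairment, and some may already have reached humane endpoints, leaving selected survivors.

Could weakness explain the whole gap? A healthy mouse swimming at roughly 20 cm/s covers four metres in 20 seconds. That same route takes 35 seconds at about 11 cm/s and 50 seconds at 8 cm/s. Those speeds are plausible for weakened mice, so all my results could arise with identical navigation. A 50-second mean also suggests many trials hit the 60-second ceiling, making latency partly a measure of who can finish.

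Dosing after testing avoids acute drug effects, but six months of treatment could preserve motor function. Visible-platform days may expose that, though they won't remove it from my endpoint.

I could therefore claim only that treatment improved escape latency in transgenics, closing half the gap. Neither a memory deficit nor its rescue would be established. I would check visible-platform performance, swim speed, path efficiency and probe search location, alongside grip strength and rotarod. If the mice are markedly weak, as I expect, statistical adjustment won't recover a memory measure. I should then test before motor onset, with earlier dosing, or use a forebrain-restricted tau model, and exclude mice unable to swim safely.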